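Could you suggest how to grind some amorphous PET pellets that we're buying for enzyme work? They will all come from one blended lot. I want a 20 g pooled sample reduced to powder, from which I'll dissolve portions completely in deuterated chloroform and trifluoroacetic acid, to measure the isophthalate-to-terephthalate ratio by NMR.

Unrepresentative sampling is the usual worry, but pooling 20 g from a blended lot takes care of that.

Milling a glassy polymer can also change how freely its chains move. In PET it can turn mobile amorphous material into a rigid amorphous form, probably through frictional heat, so that enzymes work less well although crystallinity hasn't risen. That may happen to your powder too. To affect a result, though, the measurement must depend on the state of the solid. Yours is made in solution, where neither fraction exists, and stiffening the chains doesn't change their monomer ratio.

Use whichever clean laboratory mill you have, in the ordinary way. Mix the powder, dissolve about 10 mg until clear, acquire a fully relaxed proton spectrum, and compare the aromatic integrals per proton.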